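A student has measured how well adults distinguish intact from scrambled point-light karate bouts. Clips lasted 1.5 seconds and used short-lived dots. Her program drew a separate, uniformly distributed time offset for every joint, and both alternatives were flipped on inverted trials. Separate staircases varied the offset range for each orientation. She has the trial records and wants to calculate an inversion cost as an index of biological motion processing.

The analysis follows from how the foil is generated.

1. Let joint j have recorded position xⱼ(t). The foil displays xⱼ(t + dⱼ), with dⱼ uniform between −kS/2 and +kS/2. Here S is clip duration and k is scrambling strength.

2. The relative timing of two joints changes by dᵢ − dⱼ. If a limb's joints all share one offset, this difference is zero and the limb moves naturally. That is when an inversion cost can vanish despite normal perception, plausibly because both alternatives still look human.

3. Her program draws an offset for every joint. Two independent uniform draws over a width kS differ in magnitude by kS/3 on average. Shoulder, elbow and wrist therefore fall further out of step as k rises. The limbs are already disrupted internally, so her stimuli need no change and the standard analysis applies.

4. With two alternatives, accuracy climbs from one half toward one as scrambling grows. As a simple model, write accuracy as F(gk), where F is an increasing function and g is sensitivity at a given orientation.

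5. Fit each observer's accuracy against k separately for the two orientations, and read off the threshold T at 75 percent correct. If F(c) = 0.75, then T = c/g.

6. Form the ratio R = T(inverted)/T(upright). The constant c cancels, leaving R = g(upright)/g(inverted). A value above one means that inversion reduced sensitivity.

7. Take logarithms so that doubling and halving count equally. Average log R across observers, compute its confidence interval, and exponentiate to return to the ratio scale.

She can report this as the inversion cost and read a ratio reliably above one in the usual way. Reusing three offsets across limbs probably matters mainly for matching a whole-limb control, which her question does not require. Should her ratio lie near one, intact limbs would not be the explanation.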